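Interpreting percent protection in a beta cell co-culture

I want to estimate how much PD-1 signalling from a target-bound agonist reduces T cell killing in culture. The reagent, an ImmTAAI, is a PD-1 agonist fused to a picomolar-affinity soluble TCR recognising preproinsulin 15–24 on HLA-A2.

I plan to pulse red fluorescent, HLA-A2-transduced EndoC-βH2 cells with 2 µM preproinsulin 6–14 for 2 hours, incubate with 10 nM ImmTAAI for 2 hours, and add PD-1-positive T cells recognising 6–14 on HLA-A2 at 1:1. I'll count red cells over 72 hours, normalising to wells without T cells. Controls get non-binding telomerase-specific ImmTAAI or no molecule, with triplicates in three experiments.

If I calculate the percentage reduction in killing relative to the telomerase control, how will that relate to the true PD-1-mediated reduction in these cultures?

The telomerase control does not coat the beta cells, so any physical obstruction by bound ImmTAAI would be counted as PD-1 signalling. However, the reagent binds HLA-A2 carrying 15–24, whereas the T cells recognise separate complexes carrying 6–14. Endogenous 15–24 occupies only a small fraction of HLA-A2, and a 2 µM pulse should supply abundant 6–14. Meaningful obstruction would require masking much of that supply or densely crowding the contact, and such sparse binding should do neither.

The pulse could also replace some 15–24 and reduce agonist docking. Exchange mainly affects empty or unstable complexes, and the cells keep making preproinsulin, so docking sites should persist. Any loss would reduce the real protection and the measured protection together.

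Finally, free agonist could engage PD-1 in the control wells. This format depends on surface tethering for effective signalling, so little is expected at 10 nM, and the no-molecule wells would reveal it. Peptide solvent, fluorescent label and plastic are shared between arms, while normalisation accounts for beta cell growth.

The calculated reduction should therefore approximate the true PD-1-mediated reduction in these cultures. Use 100 × (1 − killing with targeted reagent / killing with telomerase control) at matched times, before control killing plateaus.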